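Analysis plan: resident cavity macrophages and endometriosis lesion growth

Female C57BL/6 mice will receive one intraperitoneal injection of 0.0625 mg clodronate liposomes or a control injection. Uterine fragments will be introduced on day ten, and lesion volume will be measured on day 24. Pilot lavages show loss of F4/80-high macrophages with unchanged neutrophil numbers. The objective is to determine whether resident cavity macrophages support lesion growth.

We will first measure depletion in liver and omentum, alongside lavage, in both arms at 24 hours, repeating this on days ten and 24. Although this dose avoids overt neutrophilia, we expect escaping liposomes to eliminate most Kupffer cells and possibly some omental macrophages.

Kupffer cells will be gated as F4/80-high and CD11b-intermediate, regardless of TIM4. Because recruits initially lack TIM4, restored totals with a lowered positive fraction will be classified as replacement. Omental TIM4 will be compared within CD102 subsets. Lesion differences will be ascribed to multi-tissue depletion unless transferred cavity macrophages reverse them.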